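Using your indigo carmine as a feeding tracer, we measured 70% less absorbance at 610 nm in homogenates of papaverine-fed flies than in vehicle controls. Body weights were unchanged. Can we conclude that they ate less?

Not yet. Papaverine can make indigo carmine in food less visible over time, so you could get a lower reading with equal intake. How much of your 70% that explains is uncertain. Eating less is also plausible because papaverine is bitter to flies, but absorbance only measures the dye that is still inside them, blue and in solution. Unchanged weight doesn't settle it, since meals are small and water balance can mask them.

First check the tracer under your conditions. Incubate your dyed solution with papaverine or vehicle for the usual preparation and feeding time, spin, and read at 610 nm. A lower reading with a blue pellet indicates precipitation, while loss without one suggests fading. Also spike a known amount of dye into homogenates of flies fed undyed papaverine or vehicle food, then process as usual, using unspiked portions as blanks. If either test shows a loss, rerun both groups with sulforhodamine B, read near 565 nm, and validate it the same way. Brilliant Blue FCF is another option if it passes those checks.

If neither test shows a loss, repeat with fresh food and a 15 to 30 minute feed in starved flies, which leaves little time for differences in excretion. Then confirm with a dye-free capillary assay, including fly-free evaporation controls. A similar drop there would let you say they ate less.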